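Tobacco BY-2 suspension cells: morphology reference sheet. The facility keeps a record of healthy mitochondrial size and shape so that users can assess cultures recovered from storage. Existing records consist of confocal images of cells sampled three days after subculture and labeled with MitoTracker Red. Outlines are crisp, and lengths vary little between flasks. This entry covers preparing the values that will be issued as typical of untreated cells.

1. **Obtain the reference from unstained cells with a stable mitochondrial matrix reporter.** This step matters most. MitoTracker Red can inflate apparent size and elongation in Arabidopsis, and uniform flasks cannot expose an error common to them all. Support is limited and does not establish what happens in tobacco, so steps 4 to 7 check it here.

2. **Verify key values with an outer membrane reporter.** Fluorescent proteins can also perturb organelles. Any lines being compared need the same marker.

3. **Standardize cell type, culture age and light exposure.** Mitochondrial shape varies with the cell and its surroundings, which could confound the comparison.

4. **Split several independent reporter cultures into dye and mock portions.** Give both the same solvent, incubation, washes and time on the slide, so that only the dye differs.

5. **Quantify both portions from the reporter signal, using one segmentation setting.** This separates changes in the organelle from differences between channels. Average the portions' median lengths by treatment, then calculate percentage bias = 100 × (stained / mock − 1). Obtain a confidence interval by resampling cultures with their pairs intact, since cultures are the independent units.

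6. **Inspect the two outlines in dyed cells.** Dye extending beyond the reporter suggests a labeling or optical artifact. Coinciding edges cannot replace step 5, because true elongation affects both signals.

7. **Lower the dose and shorten loading if bias appears, then test again.** No concentration is known to be universally harmless. Approve staining only when the interval rules out a shift that would change a culture's assessment.

8. **Examine odd forms by electron microscopy of dye-free cells.** This provides an independent view, although thin slices make long organelles seem shorter.

9. **Relabel the old records as stained measurements that may run high.** They can still help flag gross changes in identically stained cultures, but confirm the extent with a reporter.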